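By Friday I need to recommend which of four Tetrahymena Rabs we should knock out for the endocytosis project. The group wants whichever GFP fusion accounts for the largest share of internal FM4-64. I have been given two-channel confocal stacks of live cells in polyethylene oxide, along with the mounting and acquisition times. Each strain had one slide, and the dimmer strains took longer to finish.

A quick ranking could send us after the wrong gene. The longer Tetrahymena stay mounted, especially in this polymer, the more of them develop apparent multivesicular phagosomes that take up FM4-64. If those lack the Rab and hold half the dye, its score should halve, which could penalize our slowly imaged strains.

Before ranking, I will inspect every stack without GFP, keeping only cells with few or no large, stained, vesicle-filled bodies. I will compare rejections by strain and slide age. Wherever too few cells remain, my recommendation must wait for fresh mounts.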